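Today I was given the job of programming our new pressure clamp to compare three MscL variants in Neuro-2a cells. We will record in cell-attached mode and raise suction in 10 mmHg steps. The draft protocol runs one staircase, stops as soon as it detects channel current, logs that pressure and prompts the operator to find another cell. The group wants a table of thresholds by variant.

That stopping rule would probably catch partial responses, the small early bursts whose thresholds can look alike across variants. Automating suction doesn't remove the cytoskeleton thought to cause them.

I'll program about ten complete staircases to 150 mmHg for our matched 6–10 MΩ pipettes, with recovery between them. We'll blindly identify full responses by their size, low noise and sharp closure, then compare their onset pressures, averaged per cell. Partial values stay separate, even when nothing else appears. I'm extrapolating from limited experience with manual suction, so I'll check against excised patches.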